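Can a weak response be decided before an experiment starts? Rat insulin-producing cells left for a week without serum can lose their ability to divide in response to glucocorticoids. They stay alive, and nobody knows why the response disappears.

Predatory bugs alternating between rich food and poor prey eat few of those prey, even when nothing else is available. They probably coast on earlier meals. Each test registers the preceding days as well as the present offer.

**Exercise**

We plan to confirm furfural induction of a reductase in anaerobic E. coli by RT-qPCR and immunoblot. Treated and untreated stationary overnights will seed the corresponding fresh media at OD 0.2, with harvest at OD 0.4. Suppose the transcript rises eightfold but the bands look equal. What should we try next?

**Solution**

One doubling gives the past little time to fade. The overnight matches the waiting period, and stored enzyme matches the bugs' presumed reserves, since half the biomass is inherited. In this system, untreated overnights accumulate acetaldehyde and can induce detoxification more strongly than treated overnights that have destroyed their furfural. Real induction could then resemble blocked translation.

The bands may be equal because the control inherited its reductase. This remains a hypothesis, but it survives both matched media and an absence of classic stationary-phase genes. Blot the two overnights separately, and look for abundant control protein despite scarce mRNA at harvest. Then repeat with precultures kept exponential in their respective media for about eight doublings. If inheritance explains the result, the bands should separate.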